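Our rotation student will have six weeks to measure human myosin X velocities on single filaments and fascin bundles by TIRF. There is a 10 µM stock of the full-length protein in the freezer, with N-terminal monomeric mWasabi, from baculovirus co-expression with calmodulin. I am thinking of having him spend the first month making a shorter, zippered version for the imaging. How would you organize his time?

Put him on the microscope in week one with the protein you already own. That very construct moves processively on both tracks without a zipper or any cargo. Its weak dimerization and autoinhibition tempt people to predict otherwise, and acting on that prediction would cost him most of the rotation.

Have him prepare the actin chambers first and warm the stage to 30 °C. He should then take the stock down to 7 nM in motility buffer (pH 7.0, 50 mM KCl, 0.5 µM calmodulin, 1 mM ATP), load without delay and start recording. He should repeat the dilution for each chamber.

He can read velocities from kymograph slopes. Events will last a few seconds, and movement on bundles will be about twice as fast as on single filaments.

Cloning becomes worthwhile if your batch is active in a gliding assay yet produces no runs. In that event, fuse residues 1–938 to a leucine zipper through a flexible 19-residue linker. For now, book the six weeks for imaging and analysing the full-length motor.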